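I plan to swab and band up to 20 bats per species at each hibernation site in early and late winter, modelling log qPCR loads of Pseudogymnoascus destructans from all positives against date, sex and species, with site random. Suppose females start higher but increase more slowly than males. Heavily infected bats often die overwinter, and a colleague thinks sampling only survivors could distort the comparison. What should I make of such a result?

You couldn't conclude that the fungus grows more slowly on females. Your colleague is right, because selective death could produce this pattern even if it grew at the same rate on both sexes.

Losing heavily infected bats would matter less if it affected the sexes equally. Here females start higher, so with equal growth more of them would reach lethal loads before your second visit. Those animals vanish from the sample, lowering the late female mean and flattening the female slope. The bias runs in exactly the direction of your result, and white-nose mortality can be high enough to make it large. A random effect for site won't correct it. Loads also tend to level off when high, which could slow the apparent increase in whichever sex starts nearer that ceiling.

The early difference is more secure, since it precedes most deaths. You can report that females entered winter with higher loads among positive bats, and that the gap narrowed among those still present later.

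To go further, use the bands. Estimate changes within recaptured individuals, comparing the sexes at similar starting loads, and test whether early load and sex predict recapture. Recaptured bats are still survivors, and missing ones may simply have moved, so check how the result holds if the missing bats are assumed to have had high loads. With only 20 per species per site, recaptures may be too few to separate the explanations.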